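Cutoffs chosen with strong positives in mind turn weak positives into negatives. An HIV antibody, for instance, is usually called active against a strain only if it inhibits infection by half. Some level off below that despite real activity, so their breadth is understated. Repeating the assay gives the same wrong answer, because the error lies in the scoring rule and always falls on the same class.

Exercise.

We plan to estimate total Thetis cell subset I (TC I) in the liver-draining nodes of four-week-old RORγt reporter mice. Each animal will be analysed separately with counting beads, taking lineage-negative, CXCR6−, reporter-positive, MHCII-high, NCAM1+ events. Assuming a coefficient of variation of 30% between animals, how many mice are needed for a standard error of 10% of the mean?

Solution. The arithmetic assumes that every true case can be scored, yet the plan includes a pass mark that faint cases may miss. Replication reduces scatter and leaves such losses untouched. Reporter positivity stands where half-inhibition stood, and TC I, the Thetis cells poorest in RORγt, resemble the partly inhibited strains. Nine mice, from (30/10)², could give a precise underestimate.

In mesenteric nodes at two weeks, the reporter misses 40–50% of TC I, most of which fate mapping also misses. At this different age and site, a loss is only suspected. Unlike the antibody cutoff, this one cannot simply be lowered, because the missed cells lack detectable signal.

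Schedule a pilot that gates live CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells irrespective of RORγt. Sort and sequence the reporter-negative portion, which should match TC I if the gate transfers. If it does, count the whole gate, and use nine mice provided that those totals still vary by about 30%.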